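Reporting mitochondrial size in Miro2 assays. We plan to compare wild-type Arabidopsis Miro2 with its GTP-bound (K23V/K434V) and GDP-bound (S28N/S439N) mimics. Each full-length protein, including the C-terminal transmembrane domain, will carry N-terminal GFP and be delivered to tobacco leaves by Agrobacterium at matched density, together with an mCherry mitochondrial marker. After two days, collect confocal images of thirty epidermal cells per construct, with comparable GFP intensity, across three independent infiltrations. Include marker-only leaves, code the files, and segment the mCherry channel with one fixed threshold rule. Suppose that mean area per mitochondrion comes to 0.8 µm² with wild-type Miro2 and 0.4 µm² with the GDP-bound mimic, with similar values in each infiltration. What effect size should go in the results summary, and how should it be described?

Let's begin with what we physically measure, which is the area of each connected patch of mCherry above a threshold. That responds to mitochondrial size, but also to marker brightness and to neighbours touching. Halving the area corresponds to roughly a 30% fall in diameter, from about 1.0 to 0.7 µm for round objects, and confocal imaging can resolve that. For thresholding alone to produce it, we'd need a substantial, consistent difference in marker brightness between constructs, which is unlikely with the same marker delivered at matched density. Tight clusters could contribute, so we should call the quantity projected area and avoid treating it as proof of fusion or fission.

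Could the GDP-bound mimic simply be missing the mitochondria? Equal GFP intensity wouldn't exclude that, and to explain a twofold difference much of the protein would probably have to go elsewhere. But Miro2 is targeted by its C-terminal anchor, which we've kept intact. The substitutions lie in the cytosolic GTPase domains, and GFP is at the opposite end. Mislocalisation is therefore unlikely, and it would be evident in the GFP images we already collect.

Now suppose the mimic did nothing at all. We'd see mitochondria resembling those in marker-only leaves, and we could still get this difference if wild-type Miro2 enlarged them. Marker-only values near 0.4 µm² would point that way, whereas values near 0.8 µm² would suggest that the mimic actively reduces size. We have that control, and neither outcome alters the comparison between the two constructs.

So we report that mean projected area per mitochondrion was 50% lower with the GDP-bound mimic than with wild-type Miro2, at 0.4 versus 0.8 µm², a difference of 0.4 µm² that was consistent across three independent infiltrations of tobacco leaves. We give the marker-only value alongside it, with a confidence interval for the difference based on the infiltrations.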